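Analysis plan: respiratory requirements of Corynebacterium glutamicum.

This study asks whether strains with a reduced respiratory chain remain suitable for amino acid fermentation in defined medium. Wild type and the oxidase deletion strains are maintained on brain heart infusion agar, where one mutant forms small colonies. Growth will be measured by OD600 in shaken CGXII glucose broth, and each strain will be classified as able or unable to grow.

Scoring a flat curve as "unable" could discard a usable strain. Direct inoculation changes nutrition and format simultaneously, and a respiratory mutant may fail that transition even though the broth can support it. Support for this comes from one qualitative case in another species, so inoculum history will be tested explicitly.

All strains, including wild type, will be passaged once on fully supplemented CGXII containing 1.5% agar. Broth will then be inoculated at equal density from these plates and from brain heart infusion plates, with at least three independent cultures per route. Viable counts will accompany OD600, which can stay level as cells die.

Provided wild type grows, the following rules will apply.

1. Strains growing by both routes will be classified as able.
2. Strains growing only from CGXII agar will be classified as able but dependent on culture history, pending sequencing against the parent for suppressors.
3. Strains failing by both routes will be classified as probably defective in this broth.

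Growth rates will be compared only between cultures with matching histories.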